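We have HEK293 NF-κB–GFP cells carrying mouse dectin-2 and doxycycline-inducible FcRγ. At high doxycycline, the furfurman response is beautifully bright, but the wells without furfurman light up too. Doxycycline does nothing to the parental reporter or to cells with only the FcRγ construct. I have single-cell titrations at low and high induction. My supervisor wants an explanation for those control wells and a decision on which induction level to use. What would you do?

Your controls show that the background needs the receptor. My leading explanation is that high FcRγ lets dectin-2 report glycans already present in the dish, although those controls cannot separate this from spontaneous signaling.

To separate them, induce three cultures strongly, giving one 25 mM mannose, one 25 mM galactose and one no extra sugar. Allow about two days so that accumulated GFP can fade, then do a 16-hour mock stimulation and cytometry. Mannose blocks the binding site without clustering receptors, whereas galactose should do nothing. Include a dectin-1 reporter with its agonist to catch general suppression by mannose. A selective fall indicates likely self-recognition, though serum glycans remain possible. This idea has support from only one engineered line, so let your result decide.

Choose the induction level by how well GFP identifies dose. High induction may give more light and a smaller EC50 yet carry fewer bits. Bin each titration, compute I = Σp(d,g) log₂[p(d,g)/(p(d)p(g))] for doses d and bins g, and maximize over p(d). Extrapolate estimates from subsamples of N cells to 1/N = 0, and use the level with the higher capacity.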